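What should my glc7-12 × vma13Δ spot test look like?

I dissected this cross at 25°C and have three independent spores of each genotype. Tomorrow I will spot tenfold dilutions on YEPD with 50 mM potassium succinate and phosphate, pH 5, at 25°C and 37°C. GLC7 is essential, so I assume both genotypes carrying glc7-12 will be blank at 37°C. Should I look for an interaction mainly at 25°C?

Look mainly at 37°C, because your glc7-12 single mutant should grow there. That buffered medium suppresses its temperature sensitivity, and also that of rsp5-1. Adding a vma deletion to either allele gives very poor growth at 37°C. At 25°C, your double will probably just resemble vma13Δ.

Add unbuffered YEPD plates carrying wild type and glc7-12 at both temperatures. If the mutant grows at 37°C only with buffer, you have confirmed suppression. If it grows regardless, check its identity and the incubator. This control matters because the evidence is qualitative and may not extend to every background.

Keep all four genotypes together on each pH 5 plate, and confirm the vma spores by poor growth at pH 7.5. Set wild-type fitness to 1, multiply the two single-mutant fitnesses, and ask whether the double falls clearly below that product across your spores. Suppression helps you, since a blank parent would conceal any further defect.

Just avoid concluding that Glc7 works normally because the cells grow. Any particular function needs its own assay.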